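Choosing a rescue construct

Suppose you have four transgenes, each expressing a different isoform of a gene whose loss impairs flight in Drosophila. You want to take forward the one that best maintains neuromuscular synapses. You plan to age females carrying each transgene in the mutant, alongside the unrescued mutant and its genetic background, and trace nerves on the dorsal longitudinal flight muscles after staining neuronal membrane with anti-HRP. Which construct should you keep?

1. Establish the defect before ranking rescues. In females of several flight-impaired mutant lines, these nerves hold or gain length with age while the share of boutons (terminal swellings) carrying synaptic markers drops. If yours behaves likewise, a useless transgene could look protective.
2. Age at least four mutant and four background females to each of days 3 and 21 at 29°C. The background reveals ordinary aging.
3. Co-stain with anti-HRP and anti-Synapsin (3C11, 1:25) for 48 hours at 4°C. Image anterior fiber D with identical settings, so that groups are comparable.
4. Working blind, trace nerves and select boutons by anti-HRP alone, so that unmarked boutons count. Calculate 100 × Synapsin-positive boutons / all boutons per fly.
5. Compare each readout's change with the background's. Some lines do shorten, and length is usable if both readouts fall beyond controls. If only Synapsin does, rank by markers and add postsynaptic dPak (antibody at 1:2,000).
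6. Test flight separately, because markers can decline in flies that still fly. Keep the construct that brings your chosen readout and flight closest to the background.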